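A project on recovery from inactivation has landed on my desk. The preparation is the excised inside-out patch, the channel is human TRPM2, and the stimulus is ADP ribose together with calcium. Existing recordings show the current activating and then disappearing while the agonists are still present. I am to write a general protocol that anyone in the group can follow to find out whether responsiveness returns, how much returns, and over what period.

The standard move would be to rinse in 1 mM EGTA and stimulate again, but that leaves about 1 nM Ca²⁺ and can make inactivation look irreversible. Micromolar activation is a misleading guide, because the affinity that counts belongs to the inactivated state. Calling its apparent dissociation constant K and the Ca²⁺-free recovery rate k₀, I expect a rate near k₀/(1 + [Ca²⁺]/K). For the human channel, K seems so small that I should aim for low picomolar Ca²⁺, and even then expect incomplete recovery.

First, I'll mix the wash from 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES, setting pH 7.1 with NaOH. It must lack Mg²⁺, which ties up CDTA, and ADP ribose, which helps lock in the Ca²⁺-bound state. Anyone wanting another chelator must multiply its apparent dissociation constant by total Ca²⁺ contamination and divide by its unbound concentration. Results between low picomolar and 1 nM are untested.

Second, I'll supplement all baths with 10 µM dioctanoyl-PIP₂ to sustain PIP₂ and 200 µM AMP to suppress TRPM4-like currents, and buffer the pipette with 1 mM EGTA.

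Third, I'll drive inactivation with 32 µM ADP ribose plus about 110 µM free Ca²⁺. Using fast exchange, I'll wash and deliver a handful of 1–2 s agonist pulses, spread from ten seconds out to several minutes. Recovered channels inactivate unusually fast, so extra pulses cost signal.

Fourth, I'll normalize the peaks and fit them against cumulative washing time, subtracting pulse time, to extract a time constant and final level.

Finally, I'll run matched EGTA and CDTA periods, in that order, on a single patch. Current returning only in the second would point to trapping. Zebrafish TRPM2, which recovers in EGTA, will show that the setup works.

The protocol will warn that the human evidence is qualitative, that picomolar values come from 25 °C constants rather than measurement, and that CDTA could strip structural metals. It won't claim recovery in living cells.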